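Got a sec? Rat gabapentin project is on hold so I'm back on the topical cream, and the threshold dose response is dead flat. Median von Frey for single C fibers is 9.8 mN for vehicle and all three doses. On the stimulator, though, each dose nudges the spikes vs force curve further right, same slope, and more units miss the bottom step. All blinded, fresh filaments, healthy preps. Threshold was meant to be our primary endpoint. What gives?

Most likely the cream is working and the filaments are too coarse to show it. In a standard set, 9.8 mN sits between 5.9 and 13.7 mN, and each threshold is rounded up to the next filament, so a rise from 6 to 9 mN is invisible. A parallel rightward shift with more failures at the bottom step is just what a rising threshold should produce.

1. Estimate each unit's threshold from the stimulator data as the force needed for a fixed response, such as two spikes above baseline. Test the dose trend with animal as a random effect, keeping nonresponders as censored values. Replot firing against force minus each unit's threshold, where converging curves would support a threshold shift.
2. Plot the cumulative fraction responding at each filament and use ordinal regression, which may reveal a shift that the medians hide.
3. Next time, measure force at the first spike during a slow, feedback-controlled ramp, around 5 to 10 mN/s, or failing that add finer steps at the low end. Test before and after application in the same unit if you can. Ramps are probably more sensitive, but check by using filaments on the same units and analyzing the two separately.

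If finely measured thresholds are still flat, with a confidence interval that excludes a meaningful shift, the cream may be reducing sustained firing while sparing the onset response that filaments evoke. Comparing onset and hold spikes will check that.

If von Frey threshold was prespecified, report that filaments detected no change, with the stimulator result as secondary, and make stimulator threshold the primary endpoint for the confirmatory run.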